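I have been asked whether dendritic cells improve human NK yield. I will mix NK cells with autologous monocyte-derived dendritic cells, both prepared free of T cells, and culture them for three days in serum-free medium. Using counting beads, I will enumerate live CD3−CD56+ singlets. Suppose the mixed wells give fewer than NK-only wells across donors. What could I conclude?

I am classifying cells by a marker after long contact, when proteins can end up on the wrong cell. Root biologists meet this when a fluorescent reporter seeps into adjacent cells and makes them seem to express it.

But borrowing requires a lender. Activated CD4 T cells supply CD3 to co-cultured NK cells, which then vanish from strict counts unless identified by a prior dye or positive NK markers. My wells contain no T cells, and dendritic cells have no CD3 to give.

I will use the ordinary gate and compare counts within donors. A consistent fall would mean fewer live NK cells recovered, without distinguishing more death from less division.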